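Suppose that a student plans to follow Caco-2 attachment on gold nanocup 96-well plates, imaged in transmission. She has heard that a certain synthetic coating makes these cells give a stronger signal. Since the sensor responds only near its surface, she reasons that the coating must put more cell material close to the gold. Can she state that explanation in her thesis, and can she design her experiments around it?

She can offer it as the likely explanation, but she cannot state it as fact. The effect itself is firmer. On these plates, Caco-2 cells attach better and give a stronger signal on polyethyleneimine (PEI) than on bare gold, poly-L-lysine or collagen IV, with each coating at 100 µg/mL. The attachment advantage lasts at least 48 hours. That the extra signal comes from more cell material near the gold is unproven, and whether PEI helps through its positive charge or through better wetting is also unsettled. She should therefore avoid converting signal into a distance between cell and surface.

Using the coating does not require settling its mechanism. The procedure is as follows.

1. Give every well, including the cell-free blanks, 50 µL of 100 µg/mL PEI for two hours at 37°C. A stronger solution adds no signal.
2. Rinse twice with sterile water, because unbound PEI is toxic to cells.
3. Add 20,000 cells in 100 µL per well. Seeding only 5,000–10,000 gives sparse signals.
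4. Record the signal every 15 minutes and take hourly images for 72 hours, subtracting from each image the mean red-channel intensity of its cell-free regions.
5. Look for a plateau at about 72 hours and confirm coverage in the images, bearing in mind that coverage does not prove tight junctions have formed.

Results differ between labs, so she must see the benefit on her own cells before claiming it. Her first plate should carry PEI, bare gold and her usual coating, each in triplicate at 10,000 and 20,000 cells per well. She should compare blank-corrected signal, coverage and viability over 48 hours.

If PEI raises both signal and coverage and the cells stay healthy, she should build her experiments on it, report the improvement she measures, and write that it probably reflects more cell material close to the gold.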